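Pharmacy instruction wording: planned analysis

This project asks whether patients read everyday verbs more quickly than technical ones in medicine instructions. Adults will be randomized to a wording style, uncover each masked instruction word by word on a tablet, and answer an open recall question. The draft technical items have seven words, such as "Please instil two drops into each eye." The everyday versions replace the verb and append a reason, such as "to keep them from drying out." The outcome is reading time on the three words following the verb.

Before recruitment, we will append the same reasons to the technical items so that both styles have equal total length. Longer sentences can reduce moving-window times on identical words by about a quarter, including words ahead of the added text, and even when recall worsens. With the draft materials, we could credit plain wording for a speedup caused by length alone.

Evidence for this effect is narrow and may not extend to medicine instructions. We will therefore also include short versions of both styles and randomize participants among all four conditions. Trial counts, fillers and questions will be constant, with questions covering only shared content.

We will fit log(RT) ~ wording * length + length * trial + (1 | participant) + (1 | item), with supported random slopes. Trial will be standardized, and both factors coded −0.5 and +0.5. Each main-effect coefficient b will be reported as 100 × (exp(b) − 1) percent. Times will not be residualized within participants, since that would remove group differences. Any recommendation on wording will rest on comparisons at equal length, considered alongside recall accuracy.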